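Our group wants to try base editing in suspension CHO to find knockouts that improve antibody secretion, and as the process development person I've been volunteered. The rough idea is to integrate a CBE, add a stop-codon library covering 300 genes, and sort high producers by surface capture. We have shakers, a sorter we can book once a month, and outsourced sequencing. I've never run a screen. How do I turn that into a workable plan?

Build the plan around two monthly sorts, and allow about six months including validation. Start with a stable antibody-producing clone, integrate the CBE, and confirm at least 50% editing with a test guide. Use an earlier booking to rehearse surface capture against nonproducing cells, keeping everything cold to limit antibody transfer.

Design about six guides per gene against your CHO genome, placing stops in early shared exons. Add 100 nontargeting guides, some against essential genes to confirm editing, and some against the antibody chains as low-secretion controls. That makes roughly 2,000.

Deliver by lentivirus at about 30% infection, titred in your own medium, two weeks before a sorter booking. Ten million cells for each of three replicates comfortably gives 1,000 cells per guide. Select, allow 10 to 14 days for editing, and always carry at least two million cells. A landing pad is a good alternative if you have one or can't use virus.

Sort about 20 million cells per replicate, collecting the top and bottom 10%, and keep an unsorted pellet. Regrow some high cells for the second sort, and freeze backups in case a booking slips. With a constitutive CBE, the edited fraction can fall from about three weeks, possibly because cells with little editor grow faster. CHO may differ, so follow your test guide for six weeks, and freeze cells between sorts if its editing falls. Request 500 reads per guide per sample and compare bins with MAGeCK.

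Finally, remake your best ten knockouts individually, favouring genes with several agreeing guides. Measure titre, growth and product quality in fed-batch, because surface capture only approximates productivity.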